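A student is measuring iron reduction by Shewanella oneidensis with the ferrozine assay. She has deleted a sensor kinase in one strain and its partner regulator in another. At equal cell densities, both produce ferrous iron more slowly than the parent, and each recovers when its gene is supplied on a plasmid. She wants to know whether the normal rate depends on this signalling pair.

Start with what contributes to each rate. Let W be the parental rate and L the loss from having no functioning system. Let K be any further loss caused by a kinase left alone, and R that caused by a regulator left alone, perhaps through misdirected phosphorylation.

The regulator deletion gives W − L − K, and the kinase deletion gives W − L − R. Both can be slow even when L is zero. Complementation removes L together with K or R, returning W whichever term caused the defect.

To isolate L, she must remove both proteins. The double deletion has rate D = W − L, so L = W − D.

She should therefore build an unmarked, in-frame double, assay it with the parent and singles, and calculate a confidence interval for W − D. A clear loss, reversed by restoring both genes, establishes a requirement. An upper limit below the smallest meaningful loss shows dispensability under these conditions. An interval spanning both zero and that threshold settles nothing.

Little is known about how often K and R matter. Subtracting each single's rate from D estimates them, provided strain construction has not disturbed neighbouring genes.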